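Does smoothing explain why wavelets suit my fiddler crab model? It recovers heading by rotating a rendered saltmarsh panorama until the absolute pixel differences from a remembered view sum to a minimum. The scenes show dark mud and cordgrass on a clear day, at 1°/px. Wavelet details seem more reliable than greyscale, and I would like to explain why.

Rule out the sky first. Wavelet details erase uniform sky, whereas greyscale keeps a strong skyline that probably ties the match to nearby, shifting stems. Set sky pixels to zero in both views, keep other intensities, check that skyline contrast drops, and rerun. At your resolution, pixels can go from roughly worst to matching edges and beating wavelets. Claim a benefit only over this baseline. Expect any real wavelet gain near 0.5°/px, from fine distant detail that smoothing would destroy. Rankings vary with habitat, so test both resolutions in your marsh.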